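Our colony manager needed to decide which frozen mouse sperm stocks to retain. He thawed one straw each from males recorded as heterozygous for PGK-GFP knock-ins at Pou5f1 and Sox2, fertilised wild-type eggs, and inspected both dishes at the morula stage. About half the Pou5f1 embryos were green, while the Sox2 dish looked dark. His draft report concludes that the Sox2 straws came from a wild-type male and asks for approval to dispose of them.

Approving this report could destroy a good stock, because Sox2 carriers are expected to look dark as morulae. A PGK cassette can become visible only when the embryo strongly expresses the surrounding gene, around eight cells for Pou5f1 and at the blastocyst stage for Sox2. The green dish therefore cannot validate the timing for the other line. He should schedule each inspection by its host gene and rescore the Sox2 embryos around day 4.5, expecting half to fluoresce. Since the timing evidence is only qualitative, disposal should also require PCR confirmation.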